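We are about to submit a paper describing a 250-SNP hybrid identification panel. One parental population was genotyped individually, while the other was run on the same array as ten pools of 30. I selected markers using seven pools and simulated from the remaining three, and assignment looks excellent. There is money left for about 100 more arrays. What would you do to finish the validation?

Spend those arrays on the 90 individuals in your three reserved pools, ideally keeping them out of probe calibration. Work out Fst against your other population from their genotypes and again from their pools, across the genome and the panel. This reveals something your holdout cannot: pooling itself can increase apparent divergence, through noise and probably through undetected rare alleles, making assignment look too easy. How much is poorly established, so you need your own figure.

Then rebuild any simulation that relies on pools, leaving the individually typed population alone. Where a pooled frequency is 0 or 1, pull it inward by 0.025, or by whatever the new genotypes suggest for undetected alleles. Give each pooled frequency f a Beta(kf, k(1 − f)) distribution and take the first draw that reduces its distance from the other parent. Try k = 200, going lower if panel Fst declines by less than the discrepancy you measured.

Report the resulting power as a conservative, simulation-based figure. Finally, rerun with populations that contributed nothing to SNP selection, because that is a separate source of optimism.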